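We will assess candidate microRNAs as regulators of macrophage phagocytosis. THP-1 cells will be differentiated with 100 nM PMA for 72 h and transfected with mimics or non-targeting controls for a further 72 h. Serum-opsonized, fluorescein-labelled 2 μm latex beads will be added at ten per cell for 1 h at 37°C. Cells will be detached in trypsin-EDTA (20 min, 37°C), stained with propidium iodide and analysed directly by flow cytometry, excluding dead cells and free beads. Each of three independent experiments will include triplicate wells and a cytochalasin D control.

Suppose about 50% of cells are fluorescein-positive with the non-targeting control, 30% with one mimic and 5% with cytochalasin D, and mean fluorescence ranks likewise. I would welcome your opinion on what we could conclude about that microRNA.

Flow cytometry detects fluorescence from beads on a cell as well as inside it, and there is no quenching step, so I first considered whether the difference could reflect surface-bound beads. For that to explain the result, about 20% of control cells would have to be positive through attached beads alone.

The cytochalasin D control argues strongly against this. The drug prevents actin-dependent engulfment while largely sparing receptor binding, so its 5% approximates the surface signal that survives processing. A low value makes sense after 20 minutes in trypsin-EDTA, which strips many attached beads. Even if the mimic abolished that background entirely, it would account for only about five points of a twenty-point fall. Surface binding therefore does not change the interpretation.

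The non-targeting control shares the PMA treatment and transfection, dead cells are excluded, and mean fluorescence agrees with the percentage of positive cells. Subtracting the background gives about 45% of cells taking up beads in the control and 25% with the mimic, a relative reduction of roughly 45%. Triplicate wells should be averaged, with the three independent experiments serving as the replicates.

If the difference is consistent across those experiments, you can conclude that the mimic reduces phagocytosis of serum-opsonized beads by THP-1 macrophages, supporting this microRNA as a negative regulator when overexpressed.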